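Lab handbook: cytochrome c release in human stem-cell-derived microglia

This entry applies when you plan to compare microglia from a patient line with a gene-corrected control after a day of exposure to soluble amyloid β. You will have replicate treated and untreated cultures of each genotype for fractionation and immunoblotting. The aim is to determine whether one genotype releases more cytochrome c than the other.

1. Keep both the mitochondria and the cytosol. Among mouse N13 microglia, the wild type loses about a third more mitochondrial cytochrome c than a P2X7-low variant while showing slightly less in the cytosol. This is not established for human cells, so check for it.

2. Blot both fractions at equal cell equivalents. This lets you set the amount gained by one against the amount lost by the other.

3. Estimate mitochondrial loss for each genotype, since it counts protein wherever it has gone. Try 100 × (1 − treated/untreated), normalised to VDAC if treatment leaves VDAC stable. Degradation and reduced synthesis can contribute too.

4. Do not assign a cause to a shortfall in the cytosol, as the balance cannot identify one. In N13 cells, microvesicle shedding is the favoured explanation, because wild-type medium yields more pelletable cytochrome c. Leakage and debris from injured cells would also fit. The choice of readout is the same under either explanation.

5. Accept cytosol alone only if gain matches loss in both genotypes, with scatter far smaller than the difference sought. In every other case, compare genotypes by mitochondrial loss.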